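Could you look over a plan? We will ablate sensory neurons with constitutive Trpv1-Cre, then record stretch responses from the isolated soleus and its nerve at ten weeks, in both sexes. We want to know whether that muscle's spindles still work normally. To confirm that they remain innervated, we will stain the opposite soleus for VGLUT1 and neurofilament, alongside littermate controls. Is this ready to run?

You are letting one label choose the cells, and labels can gather more than intended. Sorting everything positive for the astrocyte marker ACSA-2, for instance, brings in neuronal and vascular RNA, possibly through clinging membrane.

Your driver does reach extra cells. Embryonic Trpv1 expression marks some back-muscle proprioceptors, which contact the median motor column, so a normal leg cannot establish sparing throughout the animal.

But your question concerns only the soleus, which you will examine directly. Whatever happens in the back, those measurements answer it. Go ahead, count innervated spindles in matched regions, and report absolute numbers beside your recordings.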